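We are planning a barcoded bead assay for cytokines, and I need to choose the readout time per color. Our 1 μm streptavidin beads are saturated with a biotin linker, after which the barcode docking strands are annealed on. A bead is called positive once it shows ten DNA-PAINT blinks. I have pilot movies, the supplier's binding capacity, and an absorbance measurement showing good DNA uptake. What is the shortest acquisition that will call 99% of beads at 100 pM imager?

The detail that matters is that you annealed docking strands onto an already saturated linker layer. Such beads can have only 10² to 10³ usable sites despite a capacity near 3 × 10⁵, so a readout timed from capacity could miss nearly every bead. Absorbance cannot settle this, because it includes strands that imagers never reach. The shortfall is known from one bead product and remains unexplained, so measure your batch.

1. Record whole beads with HILO illumination and an astigmatic lens. Pilot movies taken in TIRF show only the bottom.
2. Aim for about one event per site, n = k_on × c × t. At 10⁶ M⁻¹ s⁻¹, 500 pM for 30 minutes gives 0.9. Use 100 ms frames, and dilute if spots overlap.
3. Find beads by autofluorescence and separate their clouds with DBSCAN. Reject misshapen clouds, and record the fraction of beads that look like background.
4. Join localizations in successive frames into events, splitting groups separated by more than the mean lateral uncertainty. Whole-bead dark times are unsuitable when blinks coincide.
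5. Simulate event totals over a range of site numbers N, with binding rate k_on × c and your imager's off-rate. Invert that curve for each bead, and compare the result with events divided by n.
6. Verify that N holds for half the movie and at another concentration, and that noncomplementary strands give far fewer events.

Now calculate each bead's expected blinks, N × k_on × c × t, at 100 pM. Average the Poisson probability of at least ten blinks across beads, and increase t until it reaches 99%. A bead with 300 sites would need about 19 expected blinks, or roughly ten minutes. The poorest beads set your limit, and if more than 1% are blank, longer imaging may never meet the target.

Report N as origami-equivalent accessible sites, and keep the same assumed on-rate throughout.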